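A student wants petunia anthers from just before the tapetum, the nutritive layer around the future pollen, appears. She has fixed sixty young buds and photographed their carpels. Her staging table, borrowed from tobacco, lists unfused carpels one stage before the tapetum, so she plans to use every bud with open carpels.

**How do such photographs arise?** Each captures one moment in a gradual closure, during which the anthers keep developing.

**Do open carpels guarantee that the tapetum is absent?** No. In tobacco under short days, the inner tapetum appears roughly two days before fusion, so open carpels occur both before and after it forms. Petunia's timing needs its own check.

**What should she do?** She should section buds, score carpels, inner tapetum and outer tapetum separately in each, and plot the scores against pistil length. She can then choose lengths preceding the inner tapetum.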